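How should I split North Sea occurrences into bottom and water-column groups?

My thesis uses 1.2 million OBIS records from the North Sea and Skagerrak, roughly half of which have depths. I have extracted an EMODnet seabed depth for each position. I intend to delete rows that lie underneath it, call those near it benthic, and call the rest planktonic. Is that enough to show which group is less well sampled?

A bottom sample lies exactly where your deletion rule cuts, so a slight error in position, depth or grid can put it underground. That is a plausible, though untested, reason why this rule can remove about half of the records with depths, mainly on the shelf. Only around 5% of the remainder may be benthic, so you could exaggerate the very gap you are studying.

Start by excluding records deeper than 500 m that plot on the shallow side of the 500 m contour. Expect well under 1%, and report this count by itself, because it misses errors within zones. Give depthless records a zone and a flag, and retain them for coverage.

Next calculate d = sampling depth − seabed depth, both positive downward, and choose a tolerance t from reported depth accuracy. Records are planktonic when d < −t and benthic when |d| ≤ t. When d > t, flag and withhold them. Count unmatched coastal points separately.

Not everyone sees such losses, so try a random subset first. Then map the flags, vary t, and see where familiar bottom dwellers land.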